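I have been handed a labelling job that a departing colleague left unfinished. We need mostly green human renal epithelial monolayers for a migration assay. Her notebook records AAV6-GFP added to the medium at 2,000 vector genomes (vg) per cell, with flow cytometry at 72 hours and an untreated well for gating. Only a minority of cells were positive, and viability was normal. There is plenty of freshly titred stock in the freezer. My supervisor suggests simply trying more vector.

Coverage in human renal cultures depends heavily on which capsid carries the reporter. AAV2 and AAV9 can leave most cells dark even at 100,000 vg per cell, where AAV6 can label nearly the whole monolayer in three days. Had she used either of those, I would compare serotypes before spending more stock.

Her vector is already AAV6, though, so I have no poor capsid choice to undo. Her dose was one fiftieth of the usual starting point. An ordinary dose series is the right next step.

I will count a spare well and set up 0, 2,000, 10,000, 30,000 and 100,000 vg per cell in replicate. For each well, the volume in mL is the cell count multiplied by the dose and divided by the titre in vg/mL. I will keep the 72-hour readout and score live single cells against the zero-dose wells.

I will also check viability and injury markers, since more vector may not be harmless. We will use the smallest dose that gives enough green cells and leaves them healthy.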